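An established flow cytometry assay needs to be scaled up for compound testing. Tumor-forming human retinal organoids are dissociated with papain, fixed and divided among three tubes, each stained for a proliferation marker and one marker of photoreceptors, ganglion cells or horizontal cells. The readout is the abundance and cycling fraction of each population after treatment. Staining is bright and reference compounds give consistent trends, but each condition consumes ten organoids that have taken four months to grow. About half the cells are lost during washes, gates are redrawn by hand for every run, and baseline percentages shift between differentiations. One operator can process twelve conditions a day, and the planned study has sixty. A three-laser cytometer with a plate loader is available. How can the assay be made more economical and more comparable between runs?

I'd merge the three tubes into one panel and stain in 96-well plates. Merging alone should cut the requirement from ten organoids to about four, and better recovery may bring it to three. I wouldn't go lower without measuring variability, since tumor content differs between organoids.

Merging also matters because tumor cone precursors can express ganglion and horizontal markers such as SNCG and PROX1, so in separate tubes, killing tumor can look like losing cycling neurons. Gate photoreceptor-positive cells first, report double positives separately as cone-like, and count candidate neurons only among the rest. Try CRX for this gate, since RXRγ also labels some normal ganglion cells, and confirm that it labels your tumor cells and spares control neurons.

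Three lasers should accommodate the three lineage markers, the proliferation marker and a fixable viability dye added before fixation. Use direct conjugates to avoid species clashes, titrate them, and give the rarest population the brightest fluorophore. Validate against the old assay on one split suspension, with single-stain and fluorescence-minus-one controls and doublets excluded. Totals for each marker should agree, but neuron counts and cycling fractions may fall.

To reduce losses, use polypropylene V-bottom plates, include 0.5 to 1% BSA in washes, and spin fixed cells at about 800 g for five minutes in a swinging bucket. Include DNase during dissociation and leave a little liquid over each pellet. Count cells after each step once to find where they go. Counting beads help distinguish real depletion from a shift in percentages.

For comparability, freeze aliquots of one large fixed suspension and stain one on every plate. Hold detector performance steady with calibration beads, keep cell numbers and antibody lots consistent, and apply one gating template, adjusted only against that reference. Baseline shifts between differentiations are partly biological, so randomize size-matched organoids across treatments and express results relative to vehicle from the same batch. Aim for at least 1,000 cells in each population whose cycling fraction you report.

Run the sixty conditions as six staggered blocks of ten, each with vehicle and a reference compound, keeping treatment duration identical. Fix on each harvest day, then stain together and use the plate loader, having confirmed that the markers tolerate storage. Screen at one dose and repeat only the hits, with dose responses, in three differentiations. If tissue is still limiting, prescreen in retinoblastoma cell lines, accepting that you may miss organoid-specific hits.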